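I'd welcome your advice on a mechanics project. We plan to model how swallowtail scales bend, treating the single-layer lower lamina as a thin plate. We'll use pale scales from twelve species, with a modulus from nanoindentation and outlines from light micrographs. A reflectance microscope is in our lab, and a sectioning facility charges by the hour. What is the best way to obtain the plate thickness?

Spectra are the cheap option, but they give thickness only by way of an idealised optical model, and you would feed that estimate into a second model that is very sensitive to it. In any such chain, a modest systematic error at the start can grow large by the end, with no extra scatter to warn you. Plate stiffness goes as thickness cubed, so reading a 170 nm lamina as 190–195 nm would make it 40–50% too stiff.

An error of that size is plausible. Nymphalid laminae can show peaks and troughs 40–80 nm to the red of what their sections predict with a chitin index of 1.56, so they appear 20–25 nm thicker optically. Viewing tilt and metal coating fail to explain it, and no cause has been established. Other labs have had mixed results, and for swallowtails it is only a suspicion.

I would buy enough sectioning time to settle it. Choose species spanning your thickness range, record underside spectra, and section the same scales. At each site, tilt until the visible face switches from upper to lower, and take at least twelve measurements across three scales per species. Fit one thickness offset and try it on species omitted from the fit. Use corrected spectral thicknesses if it predicts those well, and sectioned values if it doesn't.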